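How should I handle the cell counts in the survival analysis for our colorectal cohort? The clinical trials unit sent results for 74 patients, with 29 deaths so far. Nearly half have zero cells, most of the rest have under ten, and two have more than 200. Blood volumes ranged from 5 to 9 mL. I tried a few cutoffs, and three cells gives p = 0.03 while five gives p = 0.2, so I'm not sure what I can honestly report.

Use the count as a continuous variable in your main analysis, and report the cutoffs you tried as exploratory. Presenting only the three-cell result would overstate the evidence, because trying several cutoffs inflates false positives. First check the trial's protocol or analysis plan, though, since any prespecified analysis takes priority.

Convert counts to cells per 7.5 mL and fit a Cox model with log2(count + 1) as the predictor. This keeps the zeros and reduces the pull of the two very high counts. Report the hazard ratio, which is roughly per doubling, with its 95% confidence interval. With 29 deaths you can support about three parameters, so add at most two established prognostic factors, such as stage and performance status, chosen on clinical grounds. Measure survival from the blood draw, use baseline samples only, and check proportional hazards.

For sensitivity analyses, refit without the two high patients, keeping them in the main result, and compare any cells with none. A zero from 5 mL is less convincing than one from 9 mL, so check whether the zeros cluster in the small samples. Ask the unit to confirm that no failed assays were recorded as zero.

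For a Kaplan-Meier figure, use detected versus undetected, with numbers at risk. If these are CellSearch counts in metastatic disease, three or more cells per 7.5 mL is the established threshold and is reasonable to show, provided you say that you also tried others. If you want to claim a cutoff derived from your own data, it needs a corrected p-value, from maximally selected rank statistics for example, and independent validation.

The shift from 0.03 to 0.2 is unsurprising when moving a few patients can change so much, so compare the hazard ratios and intervals. You could write: "Counts were modelled continuously after initial exploration of thresholds, all of which are reported in the supplement." A wide interval would mean the cohort is inconclusive, which is still an honest, reportable result.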